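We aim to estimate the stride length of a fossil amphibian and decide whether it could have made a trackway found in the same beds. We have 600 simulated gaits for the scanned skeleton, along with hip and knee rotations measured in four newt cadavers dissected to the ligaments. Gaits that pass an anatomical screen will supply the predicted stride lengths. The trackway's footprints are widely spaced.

Analysis plan. The screen could decide the attribution, because long strides tend to need the most hip extension. Cutting at the cadaver maximum could discard real gaits and wrongly eliminate this trackmaker. A living amphibian can walk some 20° past such a maximum, and specimens can disagree by twice that.

1. We will discard gaits requiring interpenetration or disarticulation of the fossil bones.

2. Our main reference will be whole-stride bone poses from walking newts, obtained by biplanar X-ray video and tested on the fossil skeleton.

3. We will tabulate each cadaver's endpoints, accompanying rotations and stopping torques. Total excursion is insufficient, since equally wide ranges can be offset.

4. We will predict stride length under both measured and widened limits, using the spread among specimens to guide widening. The 20° figure has too little support to be a fixed allowance, so we will check our margin against the live recordings.

If the trackway fits only under plausibly widened limits, we will report that the animal cannot be excluded and that the attribution depends on uncertain mobility. Passing the screen will not establish that a gait was used.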